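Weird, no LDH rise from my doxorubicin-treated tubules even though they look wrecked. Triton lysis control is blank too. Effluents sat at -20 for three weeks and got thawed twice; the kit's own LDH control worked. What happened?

Storage most likely killed the LDH. The assay measures enzyme activity, which survives poorly at -20, and three weeks with two thaws can remove much of it. Assuming the Triton sample was stored with the rest, its blank reading is the giveaway, while the kit control shows that the reagents work. These results say nothing about toxicity, and I'd believe the morphology.

The other possibility is that there was too little LDH to begin with. A tubule holds few cells, and perfusion can dilute their contents below detection. The Triton sample could also have been collected before the lysate cleared the outlet tubing.

To tell these apart, lyse a spare chip, or a well with a similar cell number, in 1% Triton for 30 to 45 minutes in a small volume. Assay it immediately, both neat and diluted to your usual effluent volume, then freeze and thaw some twice and repeat. Loss after freezing supports storage, although a quick test may underestimate three weeks of damage. A signal only in the neat lysate means dilution, so collect into less volume or use a luminescent LDH kit. Spiking kit control into an old effluent will also reveal any inhibition.

Next time, collect at least daily from the start of dosing, since LDH can peak and wash out before the tubules look bad. Spin out debris and assay the same day, or hold at 4 °C for a day or two at most. If you must freeze, use single-use aliquots at -80 in an LDH storage buffer, checked against fresh lysate. Include cell-free doxorubicin medium as a blank, because it absorbs near the 490 nm readout of many kits.

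The lost activity can't be recovered, but the old effluents may still work for KIM-1 or NGAL ELISAs. A flat KIM-1 wouldn't rule out injury, though, as some compounds kill tubule cells without raising it. If you still have the tubules, fix them for nuclear counts and cleaved caspase-3, using a far-red secondary to limit doxorubicin fluorescence. It often kills by apoptosis, so even fresh LDH can lag behind the damage.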